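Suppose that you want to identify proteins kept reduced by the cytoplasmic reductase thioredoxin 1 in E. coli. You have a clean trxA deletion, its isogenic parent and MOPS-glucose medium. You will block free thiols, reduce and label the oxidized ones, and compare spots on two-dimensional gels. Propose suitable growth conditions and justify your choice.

Model answer: Differences in genetic background are the obvious concern, but the strains are isogenic. More interestingly, the design reads a final state after removing one enzyme, which can mislead if another process accomplishes the same change. This happens in screens for substrates of the periplasmic oxidase DsbA. Aerated mutants still form some disulfides, probably through air oxidation, so oxygen-limited cultures are needed to expose the full extent of the defect at steady state.

For such masking, oxygen must push proteins in the same direction as the missing enzyme. Thioredoxin pushes the opposite way. Aerobic oxidation creates the disulfides that it removes, and their accumulation in the mutant is the signal sought.

Ordinary aerated cultures are therefore appropriate. Shake both strains identically at 37 °C, harvest in exponential growth into ice-cold TCA, and seek spots with more label per unit protein in the mutant.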